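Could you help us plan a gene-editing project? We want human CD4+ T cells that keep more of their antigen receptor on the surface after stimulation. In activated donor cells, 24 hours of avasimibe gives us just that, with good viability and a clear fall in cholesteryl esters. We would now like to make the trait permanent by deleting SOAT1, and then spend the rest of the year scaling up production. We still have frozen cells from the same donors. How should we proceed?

Avasimibe lowers the activity of glucosylceramide synthase (GCS) as well as SOAT in activated CD4+ T cells. Your ester data therefore cannot tell you which gene to delete, and SOAT1-edited cells might lack the trait entirely. I would settle that before scaling up.

1. Give priority to repeating the receptor assay with vehicle, avasimibe, pactimibe and eliglustat side by side. Pactimibe inhibits SOAT, while eliglustat selectively inhibits GCS. Keep doses non-toxic and make ester depletion comparable between avasimibe and pactimibe.

2. From those cultures, quantify cholesteryl esters and free cholesterol, plus ceramide and hexosylceramide in plasma membranes. Sphingomyelin and phosphatidylcholine are no substitutes. Add a D-PDMP culture as a reference for GCS inhibition, but do not choose a gene from its phenotype, since it has other actions.

3. Work out hexosylceramide/ceramide for every sample and divide by that donor's vehicle ratio. This removes variation in membrane yield. Quotients that stay below one across donors suggest a GCS block, whether or not ceramide accumulates.

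4. Assay the enzyme. Combine 40 µg of lysate protein, 10 µM NBD-C6-ceramide and 2 mM UDP-glucose in 50 mM HEPES (pH 7.4) with 25 mM KCl and 5 mM MnCl2. After 30 minutes at 37 °C, extract the lipids and develop a thin-layer plate in chloroform/methanol/water (65:25:4). Read the fluorescent glucosylceramide band against the vehicle and D-PDMP lanes.

5. Pick the target. Pursue SOAT if pactimibe preserves surface receptor without shifting sphingolipids and eliglustat does not preserve it. Pursue UGCG, which encodes GCS, if only eliglustat reproduces the trait. If both succeed, pilot both edits.

6. Verify the trait in a small knockout batch before committing to production.

The GCS effect rests on limited pharmacological evidence, and its relevance to receptor retention is unknown. Should avasimibe leave both sphingolipids and GCS activity untouched at your dose and timing, go straight to the SOAT1 pilot.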